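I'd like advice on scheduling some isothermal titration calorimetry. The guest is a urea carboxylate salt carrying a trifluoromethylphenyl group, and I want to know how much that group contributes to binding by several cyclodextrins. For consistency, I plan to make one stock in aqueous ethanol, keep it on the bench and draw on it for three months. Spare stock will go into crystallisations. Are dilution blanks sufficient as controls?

You also need to verify the guest, because blanks cannot tell you which molecule is binding. Over weeks in aqueous ethanol, one such salt exchanges its aryl CF₃ for COOH, leaving no detectable parent anion in its crystallisation liquor. Should yours behave similarly, you would credit CF₃ with another compound's binding heat.

Keep the bulk material dry. Before each session, compare any stored solution with freshly dissolved solid by high-resolution negative electrospray, and check its purity by HPLC. Reject it if a new ion appears 23.998 Da under the parent. The suspected reaction is hydrolysis, but that ion disqualifies the stock however it forms.

For the crystallisations, test both the liquor and a washed crystal, as they can differ. If the lighter species is in the crystal, try a planar carboxyl model and review the charges. Reserve split fluorines for crystals that still contain CF₃.

For this series, I would drop the single stock, weigh out dry portions now and dissolve one on each titration day.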